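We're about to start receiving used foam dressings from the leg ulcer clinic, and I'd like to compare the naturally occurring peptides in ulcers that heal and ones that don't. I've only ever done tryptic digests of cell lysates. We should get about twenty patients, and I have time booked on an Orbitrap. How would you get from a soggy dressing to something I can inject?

I'd extract in denaturant, filter out the proteins and desalt, with no trypsin. Have the clinic chill dressings immediately and freeze them at −80 °C within an hour, recording wear time and treatments.

In a safety cabinet, cut 2 cm² from the wettest area and rock it for 30 minutes in 2 mL of cold 6 M guanidine hydrochloride with protease inhibitors and EDTA. Alternatively, use 6 M urea with 0.05% RapiGest or 0.1% TFA, since urea alone recovers wound peptides poorly through filters. Compare buffers on one dressing by unique peptide count. Squeeze the extract out through a syringe, clarify, and spin equal protein amounts through rinsed 30 kDa filters, washing once. Acidify with TFA to pH 2 to 3, desalt on C18, dry and inject about 300 ng in 0.1% formic acid. Search with nonspecific cleavage.

Standardise the dressing brand and test an unused one first, since leached polymers can swamp your spectra. If they do, add cation exchange cleanup.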